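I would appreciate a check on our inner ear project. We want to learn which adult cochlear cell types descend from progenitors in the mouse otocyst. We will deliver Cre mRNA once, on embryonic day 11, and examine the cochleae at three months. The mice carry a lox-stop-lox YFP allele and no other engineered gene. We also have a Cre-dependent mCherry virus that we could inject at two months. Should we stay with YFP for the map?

A map made hastily with the virus would be nearly blank, and would wrongly imply that these progenitors leave few adult descendants. Any scattered red cells would reflect background expression and would tell you nothing about ancestry.

There are experiments in which a reporter allele proves unnecessary. After prenatal poly(I:C), for example, extra prefrontal neurons in neonatal mice have no detectable cholecystokinin but do contain Cre driven by its gene, so a virus can reach them. With a driver line and a treatment that lowers its marker, I would ask for Cre staining at the injection age before choosing a label.

Your only engineered gene is the reporter. Nothing in these mice can make more Cre once the delivered mRNA has decayed, and the protein will be long gone at two months. What survives is the recombined YFP allele, copied at each division. You can use the standard design without an adult Cre stain.

1. Arrange timed pregnancies in which all embryos inherit the reporter.
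2. Deliver the mRNA to one otocyst on day 11, always on the same side, so that the opposite ear provides a comparison.
3. Include vehicle-treated embryos to reveal any labeling that arises without Cre.
4. Examine several ears about two days after delivery to establish where the starting population lies.
5. At three months, fix and decalcify the remaining cochleae. Stain for YFP together with hair cell, supporting cell and neuronal markers.
6. Score every YFP cell from base to apex, then tabulate cell types by animal. Read the result as the output of the labeled population, since a bulk pulse does not resolve individual clones.

Build the map from YFP, and keep the mCherry virus for another project.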